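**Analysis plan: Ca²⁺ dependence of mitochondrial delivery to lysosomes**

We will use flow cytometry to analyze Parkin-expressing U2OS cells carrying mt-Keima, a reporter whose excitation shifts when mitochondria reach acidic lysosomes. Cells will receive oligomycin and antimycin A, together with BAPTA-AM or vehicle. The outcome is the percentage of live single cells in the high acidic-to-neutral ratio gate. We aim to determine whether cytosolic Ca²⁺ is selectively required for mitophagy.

**Rationale.** The reporter shift depends on general autophagy, which BAPTA-AM can inhibit at the customary 10 µM. Fewer gated cells at that dose would therefore not establish selectivity.

**Dose eligibility.** Before examining cytometry results, we will assess identically loaded cultures at 0, 2.5, 5 and 10 µM, with and without mitochondrial inhibitors. Each will be blotted for LC3 after about 2 h with or without 200 nM bafilomycin A1. These cultures will be separate from the cytometry samples, because bafilomycin neutralizes lysosomes. Using loading-normalized bands, we will compute flux = LC3-II(with bafilomycin) − LC3-II(without). Only doses with flux close to vehicle in both states will qualify. We will examine confidence intervals, since nonsignificance does not demonstrate equivalence.

**Primary comparison.** The gated percentage at the highest eligible dose will be compared with vehicle. We anticipate using 5 µM, although this expectation comes from RPE1 cells alone.

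**Interpretation.** Ineligible doses will be excluded from the selectivity claim regardless of effect size. If only they reduce delivery, we will report the question as unresolved by chelation.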